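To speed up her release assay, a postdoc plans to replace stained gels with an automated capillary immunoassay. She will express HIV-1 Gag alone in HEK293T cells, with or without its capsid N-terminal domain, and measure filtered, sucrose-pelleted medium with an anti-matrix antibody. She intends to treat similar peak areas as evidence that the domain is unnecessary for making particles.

The sample is denatured before it enters the capillary, so the peak contains no information about the structure that carried Gag into the pellet. The new instrument has the same blind spot as a gel. That matters here, because this deletion releases sedimentable Gag from HEK293T cells that display dense membrane patches and no recognizable particles.

She should keep the immunoassay for quantity and add electron microscopy for assembly. At the 48-hour harvest, she should put the mutant, full-length and empty-vector cells into 2.5% glutaraldehyde, then examine 60–80 nm sections at 50,000×. A run counts only if full-length Gag shows its roughly 100 nm spheres, and otherwise needs repeating.

A strong peak with patches alone means pelletable release with abnormal assembly, although it does not reveal how the protein got out. Any statement that particles are absent from the medium needs images of both Gag pellets, taken up without detergent. She should conclude that the domain is unnecessary only if the mutant shows round buds and free particles.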